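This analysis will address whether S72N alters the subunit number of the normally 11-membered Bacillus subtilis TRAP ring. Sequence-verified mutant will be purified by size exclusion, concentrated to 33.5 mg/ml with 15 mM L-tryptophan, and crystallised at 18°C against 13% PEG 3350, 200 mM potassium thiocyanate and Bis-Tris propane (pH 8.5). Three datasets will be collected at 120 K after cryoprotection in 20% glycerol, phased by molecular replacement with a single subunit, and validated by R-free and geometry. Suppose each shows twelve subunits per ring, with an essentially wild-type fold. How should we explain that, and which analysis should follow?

The count itself should be secure. Searching with one subunit imposes no ring symmetry, and eleven and twelve copies would be readily distinguished in the density, provided you build the whole ring across any crystallographic axes. The more substantial question is whether your handling could create or select a ring that is rare in solution.

Thiocyanate is a chaotrope that could loosen interfaces, but 200 mM is mild for such a stable assembly. Tryptophan at 15 mM saturates the sites between subunits and should tighten the ring against exchange. PEG and high protein concentration favour association, but offer little advantage to twelve over eleven, and Bis-Tris propane at pH 8.5 is unremarkable for this protein. Glycerol and cooling act after the lattice has formed, when adding a subunit to every ring would destroy the crystal. None is a persuasive cause of the switch.

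Selection is harder to exclude. Size exclusion would not resolve rings differing by about 9% in mass, and three crystals from one condition could all select the same species. However, wild-type B. subtilis TRAP ordinarily crystallises as the 11-mer, and your mutation lies in the C-terminal segment that helps set the packing between neighbours. Selection therefore limits what you can say about proportions in solution, but is a less likely explanation than the mutation.

I would read the result as S72N shifting assembly towards a 12-mer through a local interface change. The rotation between neighbours need only fall from 32.7° to 30°, which an intact fold can accommodate. Next, superpose mutant and wild-type adjacent pairs on one subunit, measure the partner's rotation, and inspect the contacts around Asn72, looking for displacement or disorder of the C-terminus. Native mass spectrometry of both proteins with matched tryptophan would then establish whether the 12-mer also predominates in solution.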